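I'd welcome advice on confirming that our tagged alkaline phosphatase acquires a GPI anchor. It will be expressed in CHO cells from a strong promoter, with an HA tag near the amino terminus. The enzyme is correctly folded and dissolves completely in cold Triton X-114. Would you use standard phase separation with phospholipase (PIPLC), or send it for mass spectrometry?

Partitioning depends on one part of the molecule being available, and any such test can miss a target when that part is changed or covered. Malaria parasites in aldehyde-fixed mosquito guts can vanish from an antibody stain, probably because fixation alters the site recognised.

For anchors, the trouble comes with misfolded, aggregating proteins, which probably enclose their lipid. Some stays aqueous and appears unanchored unless it is denatured in 3 M guanidine, which must then be removed before digestion.

Your enzyme is folded and fully dissolved, which is just the material that the standard assay suits. Go ahead with it. Lyse in 2% Triton X-114 on ice, clear, and separate at 37°C. Incubate the diluted detergent phase with or without PIPLC, then separate once more. An anchored enzyme should leave the detergent only in the treated tube.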